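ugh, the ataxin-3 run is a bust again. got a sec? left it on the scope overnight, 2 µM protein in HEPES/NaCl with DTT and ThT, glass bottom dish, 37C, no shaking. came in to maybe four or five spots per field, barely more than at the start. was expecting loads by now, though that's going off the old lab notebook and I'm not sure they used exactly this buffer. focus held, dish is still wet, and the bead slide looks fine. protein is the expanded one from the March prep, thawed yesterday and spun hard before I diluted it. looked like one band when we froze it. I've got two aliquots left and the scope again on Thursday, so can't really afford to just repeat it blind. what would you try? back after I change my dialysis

My best bet is that it's still in the lag phase. Even expanded ataxin-3 can take days at 2 µM without shaking, and the hard spin removes seeds. It may also have pelleted much of your protein, so you could be below 2 µM unless you measured afterwards. Buffer comes next, so check the notebook for pH, salt, shaking and whether they spun theirs. Also, how much ThT did you use? At 10 to 20 µM it can suppress aggregation of a dilute protein, though ataxin-3 may not be sensitive.

Keep last night's dish humid at 37°C and look again tomorrow, including above the glass, since aggregates may not stick. If there's leftover supernatant, measure its concentration and run a gel for loss or clipping.

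Then spend one aliquot on a plate test today, measuring protein before and after spinning. Compare 2 µM with 10 µM or as near as you can afford, in your buffer and the notebook's if different, with fresh DTT, 1 µM ThT (or the lowest your reader can use) and blanks. Seal it and run at 37°C with intermittent shaking. If only the higher concentration rises, use that, and if only one buffer works, use that one. Include 2 µM protein wells with no dye and with last night's amount, then bring all to the same ThT concentration at the end and image them. Fewer aggregates in wells grown with dye point to inhibition.

On Thursday, run the last aliquot in the best condition, using the lowest ThT that shows spots, with a second well containing about 5% sonicated plate product as seeds. Image some product first, as early ataxin-3 fibrils are short and can be dim, and average frames before adding dye. If the plate stays flat, save the aliquot and check the endpoint by EM.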